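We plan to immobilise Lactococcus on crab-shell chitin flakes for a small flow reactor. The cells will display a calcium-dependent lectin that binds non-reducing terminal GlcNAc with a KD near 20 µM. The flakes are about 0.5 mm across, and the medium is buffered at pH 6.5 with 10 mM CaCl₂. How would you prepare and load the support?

Calcium supply is the usual concern with such lectins, but your medium has plenty. I would think harder about asking a bulky partner to reach a rare group in a densely packed material. Binding depends on exposed groups, which may be a small share of the total. On polymer-coated nanoparticles, ligands tethered no farther out than the coating capture protein poorly, probably because neighbouring chains bury them.

Each chitin chain offers your lectin one end, which may lie inside a crystallite, and a cell needs several weak contacts at once. You could lose most of the inoculum and blame the construct.

Yeast displaying an end-binding lectin can fail on untreated chitin beads yet attach after partial chitinase digestion, which cuts new ends. For your flakes this is only a suspicion, so test it. As an unvalidated start, use mixed endo- and exochitinases at 0.1–1 mg/mL, pH 6 and 25 °C, for 15, 60 and 240 minutes. Wash away the competing sugars, then compare displaying and non-displaying cells on digested and untreated flakes. Pack the reactor with the most lightly treated flakes that retain cells specifically.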